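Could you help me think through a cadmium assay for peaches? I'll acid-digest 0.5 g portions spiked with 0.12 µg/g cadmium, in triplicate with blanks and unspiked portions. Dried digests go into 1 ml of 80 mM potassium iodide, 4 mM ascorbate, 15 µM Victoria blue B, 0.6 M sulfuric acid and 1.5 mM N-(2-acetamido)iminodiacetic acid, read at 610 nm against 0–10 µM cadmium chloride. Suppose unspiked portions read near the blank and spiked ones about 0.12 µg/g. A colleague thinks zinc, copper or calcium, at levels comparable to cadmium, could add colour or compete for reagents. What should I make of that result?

Your spike is 0.06 µg of cadmium, which gives about 0.53 µM in the final millilitre. The colour depends on cadmium forming an anionic iodide complex that pairs with Victoria blue B, so the question is whether the other metals can imitate or hinder that.

At comparable concentrations, they could not appreciably deplete 80 mM iodide, and the dye is in nearly thirtyfold excess too. Calcium forms essentially no iodide complex, and zinc binds iodide far more weakly than cadmium does. Copper is the most plausible candidate, since copper(I) does form iodide complexes, but your design tests for its effect directly.

Peaches naturally contain roughly 1 µg/g each of zinc and copper and tens of µg/g of calcium, all well above your spike, and these are present in both sets of digests. If they added colour, the unspiked portions would read above the blank. If they suppressed the cadmium response, the spiked portions would read low. The two effects cannot be hiding each other, because you measure the background and the recovery separately.

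With agreeing triplicates, you can take the result at face value. The assay recovers approximately 100% of a 0.12 µg/g cadmium spike, native cadmium in these peaches is below its detection limit, and zinc, copper and calcium do not meaningfully interfere at the levels in this fruit.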